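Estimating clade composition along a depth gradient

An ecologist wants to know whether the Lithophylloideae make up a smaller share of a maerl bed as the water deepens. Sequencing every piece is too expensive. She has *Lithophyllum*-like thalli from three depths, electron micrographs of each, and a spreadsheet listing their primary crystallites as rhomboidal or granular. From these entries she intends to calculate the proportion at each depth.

Such entries come from fracturing a thallus and photographing exposed walls, most of which belong to the perithallus. In *Lithophyllum*, crystallites there, and usually in the epithallus, can look granular, so the clade may be undercounted.

Before calculating proportions, rescore several cells per specimen in the hypothallus, either basal or overgrowing an old conceptacle. View the outermost wall between filaments face-on, where rhomboids are clearest. Report unresolved specimens as undetermined. Because evidence is sparse and laboratories differ in their findings, verify the assignments by sequencing a subset from each depth.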